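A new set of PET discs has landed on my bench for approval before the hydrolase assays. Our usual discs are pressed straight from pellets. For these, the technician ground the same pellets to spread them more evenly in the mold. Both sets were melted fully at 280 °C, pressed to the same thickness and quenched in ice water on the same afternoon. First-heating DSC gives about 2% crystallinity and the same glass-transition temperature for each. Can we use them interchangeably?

Grinding makes me pause when the powder goes directly to the enzyme. It can convert mobile amorphous PET to a less digestible rigid form at unchanged crystallinity, and then I'd need the height of the glass-transition step to compare those fractions with the starting pellets. Here, though, the powder was completely melted afterward, which erases its milling history. Both sets got their structure from the same pressing and quench. The ordinary crystallinity comparison is enough, and they agree. I'll approve the discs and run the assays with our normal controls.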